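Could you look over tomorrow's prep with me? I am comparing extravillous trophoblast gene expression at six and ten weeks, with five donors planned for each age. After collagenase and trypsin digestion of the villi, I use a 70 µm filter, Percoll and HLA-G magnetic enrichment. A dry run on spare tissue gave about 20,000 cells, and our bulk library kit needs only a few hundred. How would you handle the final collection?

Since you need so few cells, I would pick them by hand. The enrichment also brings along faintly HLA-G-positive chunks of syncytiotrophoblast, despite your filter and gradient. They are rich in RNA, and uneven carryover could masquerade as an age effect.

For each donor, check a Hoechst-stained sample microscopically to learn the sizes of the single-nucleus cells and the larger multinucleated chunks. Thin out the chilled eluate in a dish and micropipette only the small cells into fresh buffer. Check that no chunks came along, then wash and lyse promptly.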